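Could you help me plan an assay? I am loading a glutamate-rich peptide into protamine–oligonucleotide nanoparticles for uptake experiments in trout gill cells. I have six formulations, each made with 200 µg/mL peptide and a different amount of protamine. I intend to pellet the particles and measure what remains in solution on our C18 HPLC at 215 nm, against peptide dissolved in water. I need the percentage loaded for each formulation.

A quick run could understate your loading. Acidic peptide can linger in the HPLC and emerge with the next injection, especially without protamine. Water standards then lose more signal than supernatants, so free peptide reads high. A stronger gradient may not help.

Give every vial the same protamine addition, but only after removing the particles, since it could alter binding. Prepare at least four standard levels in independent duplicates. Mix 190 µL of each standard or supernatant with 10 µL of 1.5 mg/mL protamine, adding 75 µg/mL. The mixtures must stay clear, and protamine must separate from the peptide. Inject standards before and after the samples, and calibrate with pre-spike concentrations. Loading (%) is 100 × (1 − free peptide/200), with free peptide in µg/mL.

The evidence for this dose is thin, so test it. Inject your top standard with and without protamine, each followed by a protamine-only blank. The blank after the spiked standard should contain negligible peptide. Confirm that area stays constant up to your highest total protamine, and increase the spike if either check fails. Finally, check recovery of peptide added to a supernatant.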